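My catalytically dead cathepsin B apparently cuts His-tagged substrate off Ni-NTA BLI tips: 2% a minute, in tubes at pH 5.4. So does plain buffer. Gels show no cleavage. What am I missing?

Your substrate is almost certainly sliding off the nickel intact. At pH 5.4 the tag's histidines become protonated and bind Ni-NTA poorly, so 2% a minute in a tube is unsurprising. In a 4 µL drop that loss can essentially stop, probably because released substrate rebinds, while untagged cleavage fragments still leave. The matching buffer rate and clean gels both say your mutant is as dead as it should be.

For the next run, I'd do the following:

1. Move to the drop holder. After loading, wash for 60 seconds in a tube and 30 seconds in a fresh drop, then replace that drop with enzyme in the same buffer. Keep drops under five minutes to limit evaporation, and confirm that your buffer alone stays level.
2. Check the buffer. Cathepsin B recipes often contain EDTA and DTT, which strip or reduce nickel even in drops, and citrate chelates it too. Compare loaded tips in your current buffer, additive-free MES at pH 5.4, and HEPES at pH 7.4. That separates the additives' contribution from the pH effect.
3. Include active cathepsin B alongside the mutant and buffer controls, with matched loading, to confirm that real cleavage is detectable.

If blanks still fall or you need longer runs, switch to biotinylated substrate on streptavidin tips, which tolerate this pH, EDTA and 1 to 2 mM DTT. A single terminal biotin, for example on an AviTag replacing the His tag, is best because random labelling can tether both cleavage products. Load at about 5 to 20 µg/mL and equilibrate in assay buffer until flat.

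If you must stay with Ni-NTA in tubes, load less, use MES at pH 6 without EDTA, replace DTT with about 0.5 mM TCEP, and subtract the buffer trace. That works provided active enzyme removes substrate several times faster than the background loss.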